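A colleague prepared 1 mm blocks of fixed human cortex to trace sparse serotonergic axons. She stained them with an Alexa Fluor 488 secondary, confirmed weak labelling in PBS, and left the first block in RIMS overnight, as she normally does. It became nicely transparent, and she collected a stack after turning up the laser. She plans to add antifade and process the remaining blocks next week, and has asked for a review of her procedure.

The medium is the thing to change. RIMS owes its refractive index to roughly 80-88% w/v iohexol, a contrast agent that suppresses the fluorescence of Alexa Fluor 488 and other xanthenes. The higher its concentration, the weaker the signal, which probably explains the extra laser power. Antifade is unlikely to recover it, as iohexol does not seem to accelerate bleaching. Substituting another iodinated agent would also cost signal.

She should try OPTIClear, which has just 32% iohexol. It achieves an index of 1.47-1.48 with help from 2,2'-thiodiethanol (TDE), which matches lipid-rich regions, and N-methylglucamine, which aids entry into dense protein. Her axons will still be dimmer than in PBS.

1. She should stir 2.05 mL TDE, 2.0 g N-methylglucamine and 3.2 g iohexol into a little water, set the pH to 7-8 with hydrochloric acid, and add water to 10 mL.
2. She should image identifiable axons in spare pieces in PBS, then assign each piece to RIMS or OPTIClear.
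3. Each washed piece needs at least three times its volume of medium, with gentle shaking at 37 °C until equilibrated. In OPTIClear, six hours generally serves even at this thickness.
4. She should mount each in its incubation liquid and promptly revisit those axons without altering any settings.
5. Dividing background-corrected intensity in medium by background-corrected intensity in PBS gives the fraction retained. She should use shallow axons, where better clearing is least able to disguise a loss.
6. She should also inspect contrast at the greatest depth she needs, and check again after a realistic delay.
7. The brightest medium that works at that depth should be used for every block, with one immersion time. Finished blocks belong in PBS, since long soaking erodes signal.

The gain for her particular stain is unknown, so the spare pieces should decide.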